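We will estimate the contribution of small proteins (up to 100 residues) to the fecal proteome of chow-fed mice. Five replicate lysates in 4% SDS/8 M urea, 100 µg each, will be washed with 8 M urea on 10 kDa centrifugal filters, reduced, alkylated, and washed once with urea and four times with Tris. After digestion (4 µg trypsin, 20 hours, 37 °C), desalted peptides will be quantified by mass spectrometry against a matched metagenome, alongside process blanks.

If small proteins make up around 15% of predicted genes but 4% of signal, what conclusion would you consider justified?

A small protein must first leave its cell and then stay on the filter. SDS and urea dissolve most released proteins, while unbroken cells withhold large and small ones together. Loss through a 10 kDa membrane looks threatening, since 100 residues weigh about 11 kDa. However, the rating describes folded molecules. In urea, even a 50-residue chain has a hydrodynamic radius of roughly 2 nm, comparable to a globular protein above the cut-off. The shortest chains, and some that refold in Tris, may escape, but turning a true 15% into 4% would require losing about three quarters of the small-protein mass. That is unlikely.

Digestion then releases peptides through the filter. Some are lost during desalting or ionize poorly, and a protein yielding only a few can go unidentified. Those missed are mostly scarce, so this reduces the number identified more than the summed signal. Host and chow proteins are largely left out unless their sequences are also searched.

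The final summation matters most. Gene counts weight every protein equally, whereas summed peptide signal roughly follows mass. With illustrative mean lengths of 70 residues for small proteins and 330 for the rest, equal copy numbers give a mass share of (0.15 × 70)/(0.15 × 70 + 0.85 × 330), or about 3.6%.

The justified conclusion is that small proteins make up roughly 4% of the recovered, identified microbial protein mass, probably a modest underestimate. Unless the signal was already normalized for length, the gap from 15% is about what size alone predicts, and it implies neither weak expression nor heavy filter loss.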